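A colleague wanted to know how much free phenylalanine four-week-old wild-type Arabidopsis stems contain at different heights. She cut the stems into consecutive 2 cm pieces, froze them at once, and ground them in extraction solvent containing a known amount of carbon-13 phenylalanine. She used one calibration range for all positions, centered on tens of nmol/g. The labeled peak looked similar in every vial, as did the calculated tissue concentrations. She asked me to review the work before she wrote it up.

These data arise from two sources: the plant supplies the unlabeled phenylalanine, and the pipette supplies the labeled compound. Every tube received the same addition, so similar labeled peaks are expected.

Height would matter greatly if living stems had drawn label through their cut ends. The lignifying base then appears to consume much of the supply, leaving upper segments with around a twentieth as much free label and a need for lower standards. Here the label first met the tissue in extraction solvent, after sectioning and freezing. It never traveled through the xylem, and the base had no chance to intercept it. Native pools are fairly uniform along such stems, so her result is reasonable.

Her single range is appropriate. She should divide each unlabeled peak area by the internal standard's area, convert that ratio to an amount using her curve, and divide by fresh weight. Provided the blanks are clean and the samples lie within the curve, she can report the concentrations as they stand.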